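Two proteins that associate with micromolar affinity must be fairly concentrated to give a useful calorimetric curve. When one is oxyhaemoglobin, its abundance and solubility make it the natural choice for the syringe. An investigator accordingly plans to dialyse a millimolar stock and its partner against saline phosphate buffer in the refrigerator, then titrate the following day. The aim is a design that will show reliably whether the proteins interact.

The design follows from what happens before the first injection. Oxygenated haem slowly autoxidises and releases superoxide, which goes on to form peroxide. While only a small fraction has reacted,

oxidant generated per unit volume ≈ k × C × t,

where k is the autoxidation rate constant, C is the haem concentration and t is the storage time.

Refrigeration lowers k, but millimolar tetramer held overnight still makes C × t large. If the oxidants damage contact residues, a real interaction can yield a flat trace. Two remedies follow.

The first is to protect the proteins throughout that time, by dialysing both at 4 °C with freshly added 1 mM β-mercaptoethanol.

The second is to shrink C and t. Gel-filter both into a common buffer, put 20–40 μM haemoglobin in the cell, and inject 600–800 μM partner without delay. Prefer this for partners that need their disulphides. In either design, subtract a titrant-into-buffer run.

The mechanism is plausible but unproven, so before trusting a negative, confirm that the same haemoglobin preparation still binds an established partner.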